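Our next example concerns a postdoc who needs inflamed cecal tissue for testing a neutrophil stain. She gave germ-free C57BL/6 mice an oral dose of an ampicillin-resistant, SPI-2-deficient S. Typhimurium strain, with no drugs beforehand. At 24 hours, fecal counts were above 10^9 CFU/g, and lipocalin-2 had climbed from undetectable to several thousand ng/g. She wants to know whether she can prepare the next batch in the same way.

A SPI-2 mutant and a one-day endpoint should make you pause. In specific-pathogen-free mice given streptomycin, that combination can produce heavy colonization with hardly any colitis, intact SPI-1 notwithstanding. In those animals you would switch to 20 mg of oral ampicillin a day before infection, provided the strain was already resistant.

Now look at her animals. They are germ-free. The difference between the two drugs depends on the resident microbiota, and these mice have none. There are no competitors to clear and no surviving community to influence the response. Ampicillin would add a gavage and buy her nothing.

So yes, she should carry on. She should confirm germ-free status as usual, collect a baseline pellet, give the same inoculum and harvest at 24 hours. Plating will document colonization, while lipocalin-2 and a routine cecal section will document inflammation. Her present readings are far above the 200 ng/g threshold, and she can take them at face value. The mice are inflamed, and the tissue suits her purpose.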